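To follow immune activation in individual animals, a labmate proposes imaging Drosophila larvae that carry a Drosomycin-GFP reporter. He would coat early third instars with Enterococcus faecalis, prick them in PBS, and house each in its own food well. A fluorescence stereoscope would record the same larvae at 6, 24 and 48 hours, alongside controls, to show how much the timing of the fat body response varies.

Each complete trace needs an intact survivor, yet pricking these larvae in PBS can force out gut and fat body. He should first try coating them and then pricking under mineral oil, which may spare them. He can judge this by alternating about 30 larvae per liquid, with matched needle, site and ice hold, and counting extrusions and next-day survivors with clots. Failure in both means refining depth and handling, while success in both means PBS can stay. If clearly more come through whole in oil, he should fill his wells that way.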